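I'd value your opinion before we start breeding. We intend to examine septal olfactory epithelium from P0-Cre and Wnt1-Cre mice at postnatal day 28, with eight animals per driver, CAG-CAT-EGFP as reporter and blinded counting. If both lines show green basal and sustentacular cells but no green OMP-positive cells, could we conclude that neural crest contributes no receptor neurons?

Consider how much of the second experiment is really new. You change the driver but keep the means of seeing its work, and confirmation is weak when one defect could spoil both observations. DNA repair researchers meet this when two stained markers of breaks fade together although the breaks remain, possibly because the signalling pathway behind both is impaired.

Your common pathway is the reporter. If it fails in neurons, both lines will understate the lineage, and labelled basal cells without labelled progeny would hint at just that.

So you couldn't draw that conclusion. CAG-CAT-EGFP can give exactly your pattern with either driver, yet P0-Cre with ROSA26-lacZ labels a subset of receptor neurons. Not every lab finds the same, so add that cross and stain for β-galactosidase with OMP. Also check that each reporter recombines at your drivers' stage, and that after germline recombination it labels nearly all neurons at day 28. If it falls well short, report its negative as uninformative.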